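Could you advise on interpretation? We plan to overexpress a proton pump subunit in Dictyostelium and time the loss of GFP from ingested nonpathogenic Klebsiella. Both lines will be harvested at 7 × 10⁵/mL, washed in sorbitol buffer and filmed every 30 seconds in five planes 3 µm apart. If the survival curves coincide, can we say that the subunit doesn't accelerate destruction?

Most people would worry about bacteria drifting out of focus, but your five planes cover that. I would ask instead how much your comparison leaves to be gained. A reference performing near the limit of a measurement is hard to beat visibly, even for something truly better.

At your density, wild-type amoebae finish in 3–5 minutes, or six to ten frames. Coinciding curves could therefore conceal a real acceleration, and you would wrongly drop the subunit.

Slow the control first. Growing cells to 2–5 × 10⁶/mL can stretch the half-life to roughly 17 minutes with no obvious loss of ingestion. Using controls only, pick the lowest density that gives 15–20 minutes in your strain, then grow both lines to it. Match them closely, because a denser control would flatter the overexpressor. Confirm in every run that the control stayed slow, and report the outcome as applying to dense cultures.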